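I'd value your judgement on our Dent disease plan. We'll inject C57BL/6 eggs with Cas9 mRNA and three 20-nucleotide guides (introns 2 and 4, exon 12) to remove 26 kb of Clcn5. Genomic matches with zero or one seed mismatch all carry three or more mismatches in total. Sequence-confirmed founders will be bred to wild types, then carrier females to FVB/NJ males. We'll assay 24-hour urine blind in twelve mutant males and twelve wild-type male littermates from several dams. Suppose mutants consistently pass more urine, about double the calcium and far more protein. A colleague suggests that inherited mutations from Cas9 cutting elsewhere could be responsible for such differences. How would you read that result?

For your colleague to be right, Cas9 would first have to cut elsewhere, and sites with three or more mismatches are usually cut poorly. The mutation would then have to track with the deletion through two outcrosses. An autosomal one would reach mutant and wild-type brothers equally often, and would be heterozygous because their fathers are FVB/NJ. It could add scatter, but hardly a consistent difference across several dams.

That leaves a mutation on the X, close enough to Clcn5 to travel with it. An already unlikely cut would have to land in that small fraction of the genome and also happen to cause a Dent-like kidney disorder. Meanwhile, losing ClC-5 impairs proximal tubular endocytosis, which directly predicts the protein loss, and excess calcium and urine volume fit the disease too.

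I would read the result as the effect of deleting Clcn5. Off-target cutting is too remote to alter that, and you would have a mouse that reproduces the main urinary features of Dent disease.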